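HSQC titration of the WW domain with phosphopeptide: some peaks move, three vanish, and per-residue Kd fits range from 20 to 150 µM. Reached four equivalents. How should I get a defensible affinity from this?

Fit one shared Kd to the peaks that are clearly in fast exchange, giving each residue its own maximum shift. Use the quadratic binding equation, since your protein concentration is probably comparable to Kd. Choose resolved peaks that move in straight lines, combine shifts with nitrogen scaled by about 0.14, and bootstrap over residues for the error.

The likeliest cause of the spread is incomplete saturation. With 100 µM protein and a Kd of 100 µM, four equivalents gives only about 76% bound. If peaks are still moving at the last point, continue until free peptide reaches roughly ten times Kd, around 1 to 1.5 mM. Match the stock's pH carefully, because residual TFA shifts peaks, and measure its concentration by quantitative NMR or amino acid analysis.

The three vanishing peaks are probably in intermediate exchange and may return near saturation. Map them as likely interface residues, but exclude them and any badly broadened peaks from the fit. Curved trajectories, or a separate patch that keeps drifting, would suggest a second binding event.

If clean residues still disagree, use lineshape fitting in TITAN, or ITC with about 200 µM protein and 2 to 3 mM peptide. Report the global Kd with its confidence interval, exclusion criteria and final saturation.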